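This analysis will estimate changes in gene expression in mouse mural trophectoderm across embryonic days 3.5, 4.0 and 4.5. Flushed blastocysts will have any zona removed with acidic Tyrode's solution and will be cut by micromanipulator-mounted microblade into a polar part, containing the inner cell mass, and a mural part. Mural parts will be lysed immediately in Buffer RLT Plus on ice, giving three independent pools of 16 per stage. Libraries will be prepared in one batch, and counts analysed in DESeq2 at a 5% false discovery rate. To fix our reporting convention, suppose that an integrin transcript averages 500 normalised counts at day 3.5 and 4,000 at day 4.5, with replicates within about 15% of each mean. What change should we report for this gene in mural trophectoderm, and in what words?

We start with the arithmetic: 4,000 divided by 500 is eight, or three on the log2 scale. At these counts, with replicates within about 15%, sampling noise is small beside the difference.

Next we ask what the counts are relative to. DESeq2 scales libraries on the assumption that the typical gene is unchanged. Mural trophectoderm gains cells over this day, and RNA per cell may change too, but normalisation removes any shared increase. We therefore measure abundance relative to the rest of the transcriptome. That is the usual meaning of differential expression, and it would mislead only if we claimed molecules per cell.

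Could handling create the difference? Day 3.5 embryos need acidic Tyrode's, whereas most day 4.5 embryos have lost the zona. However, a brief exposure followed by cutting and prompt lysis would have to selectively remove seven eighths of this transcript, which is implausible. Likewise, a few stray cells from the polar side would need extraordinary expression to supply the increase: at 5% of the RNA, they would need roughly 140 times the earlier mural level.

So we can report: "Normalised abundance of this integrin transcript in mural trophectoderm increased approximately eightfold from embryonic day 3.5 to 4.5 (log2 fold change about 3; three independent pools of 16 per stage)." We add the fitted confidence interval and adjusted P value, which should comfortably pass the 5% threshold, and state whether the fold change was shrunken.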